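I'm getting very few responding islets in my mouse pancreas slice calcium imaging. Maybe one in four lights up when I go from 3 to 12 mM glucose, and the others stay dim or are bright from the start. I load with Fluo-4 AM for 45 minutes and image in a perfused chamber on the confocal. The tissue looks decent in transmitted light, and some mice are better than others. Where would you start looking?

I'd start with damage at the cut surface. Cells that are bright at 3 mM glucose are usually injured, and Fluo-4 AM mostly loads the outer layers, so healthy cells underneath stay dim. Transmitted light hides this. Choose larger islets and focus two or three cell layers down.

To separate the causes, finish a run with 30 mM KCl. Bright cells that don't change are damaged, dim ones that don't change are probably unloaded, and a response to KCl alone points to metabolic stress or chamber conditions.

For damage, cut slowly in ice-cold buffer with a fresh blade, inject agarose at about 37°C, and keep 0.1 mg/mL soybean trypsin inhibitor in the holding and loading solutions. Variable injection and enzyme leakage could explain your differences between mice.

For loading, try about 6 µM dye with 0.03% Pluronic for an hour, rocking at room temperature. If that fails, Calbryte 520 AM is brighter and better retained.

If only KCl works, check for 35 to 37°C right beside the slice, perfuse oxygenated buffer at 1 to 2 mL/min, and record for at least 15 minutes after glucose arrives. Keep slices at around 6 mM glucose while they wait, since hours at 3 mM can blunt responses.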